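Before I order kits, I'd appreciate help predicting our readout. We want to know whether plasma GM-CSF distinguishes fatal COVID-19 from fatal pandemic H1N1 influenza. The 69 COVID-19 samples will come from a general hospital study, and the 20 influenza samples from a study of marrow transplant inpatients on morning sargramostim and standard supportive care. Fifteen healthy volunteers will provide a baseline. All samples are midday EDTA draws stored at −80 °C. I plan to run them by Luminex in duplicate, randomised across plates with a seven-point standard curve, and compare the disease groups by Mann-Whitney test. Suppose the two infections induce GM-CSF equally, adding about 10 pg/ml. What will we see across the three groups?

Luminex detects GM-CSF with a pair of antibodies, and sargramostim is recombinant human GM-CSF, so standard kits will generally count the drug along with the patient's own cytokine. A morning dose is still circulating at midday, at roughly hundreds to thousands of pg/ml depending on dose, route and timing.

Your healthy volunteers should therefore read a few pg/ml or below the detection limit, and the COVID-19 patients about 10 pg/ml higher. The influenza patients will read far above both, possibly beyond the top standard. The Mann-Whitney test will almost certainly show a highly significant difference, even though the two infections induce GM-CSF equally. Duplicates and randomisation will not prevent this, and variation in drug levels is much too large for you to subtract it and recover a 10 pg/ml signal.

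Before ordering, find influenza samples from patients who were not receiving GM-CSF, ideally general hospital patients comparable to your COVID-19 cohort. Samples taken before treatment or after washout would avoid the drug, but transplantation would still confound the comparison.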